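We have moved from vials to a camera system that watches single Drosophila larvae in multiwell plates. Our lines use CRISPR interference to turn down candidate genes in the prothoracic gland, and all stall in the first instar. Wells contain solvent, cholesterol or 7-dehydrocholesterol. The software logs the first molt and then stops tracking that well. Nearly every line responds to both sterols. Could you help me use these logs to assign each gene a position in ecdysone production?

The most important change is to keep the camera running. CRISPR interference usually leaves some expression, and a generally feeble pathway given more starting material can often manage one molt. Stopping there makes unrelated defects all look like cholesterol shortages.

Rerun the plates with ecdysone wells, adding 5β-ketodiol and 5β-ketotriol if available. Log each animal's highest instar and size just before non-targeting controls pupariate, and verify some calls by eye. Follow the cholesterol wells to the end of development.

For each line, use the proportions reaching third instar to calculate (precursor − solvent)/(ecdysone − solvent). Troubleshoot any line that responds poorly to ecdysone before classifying it. There is no validated threshold, so compare differences with the spread between plates.

Assign lines that develop normally on cholesterol to uptake or trafficking. Where scores switch from low to about one, assign the last limiting step to that interval. Label a gradual rise as possibly pathway-wide, pending gland transcript measurements. If only ecdysone works fully and late intermediates were omitted, leave the line unresolved.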